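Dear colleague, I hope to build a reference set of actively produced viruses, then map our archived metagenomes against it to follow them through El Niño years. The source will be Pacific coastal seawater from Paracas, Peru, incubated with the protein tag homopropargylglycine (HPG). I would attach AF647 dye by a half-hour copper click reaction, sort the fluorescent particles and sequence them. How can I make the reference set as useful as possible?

Lengthen the click reaction to six hours, because any virus you fail to sort will be absent from every later mapping. In Pacific coastal seawater, half an hour can leave new viruses lost in noise, whereas six hours brightens them, reduces background and still permits sequencing. Use fresh, argon-bubbled reagents in closed tubes, kept dark at room temperature. Treat a sample without HPG identically and let it set your threshold on AF647 against side scatter. Amplify the DNA from particles above that threshold, and build your references from it.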